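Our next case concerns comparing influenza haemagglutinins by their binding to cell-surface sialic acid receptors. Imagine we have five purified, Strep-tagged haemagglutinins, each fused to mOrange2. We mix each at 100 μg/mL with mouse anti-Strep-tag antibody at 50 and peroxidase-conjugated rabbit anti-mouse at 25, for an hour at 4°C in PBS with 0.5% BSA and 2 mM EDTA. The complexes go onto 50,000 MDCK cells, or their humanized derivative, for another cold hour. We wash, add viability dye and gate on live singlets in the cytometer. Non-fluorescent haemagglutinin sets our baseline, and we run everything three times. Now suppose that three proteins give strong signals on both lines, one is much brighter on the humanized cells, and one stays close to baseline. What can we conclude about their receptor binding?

During the first hour, each haemagglutinin is gathered by antibodies into multivalent clusters, allowing weak individual contacts with sialic acid to survive washing. It remains cold and at neutral pH, so it should keep its native shape, and it needs no divalent cations that EDTA could remove. During the second hour, the chilled cells internalise very little, leaving their receptors available. Dead, sticky cells are then gated out.

Could the concentrated complexes adhere through mOrange2 or the antibodies? The non-fluorescent baseline cannot reveal this, but the five proteins provide an internal comparison. All carry the same tag and antibodies at the same concentrations, yet one stays near baseline and another distinguishes closely related cell lines. Shared stickiness strong enough to explain the bright signals should have lit up all five. It is therefore likely to be minor, and sialidase treatment would confirm this.

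The other risk is reading too much specificity into the cells. Ordinary MDCK cells display both α2,3- and α2,6-linked sialic acids, while humanized derivatives are enriched for α2,6. Strong staining of both therefore need not mean that a protein recognises both linkages, and avid complexes can hide affinity differences.

The results support real receptor binding by four proteins. Three find adequate receptors on both lines, and the fourth prefers glycans enriched on the humanized cells, most likely human-type α2,6 sialosides. The fifth shows little detectable binding under these conditions, which could reflect low affinity, a need for glycans these cells lack, or an inactive preparation.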